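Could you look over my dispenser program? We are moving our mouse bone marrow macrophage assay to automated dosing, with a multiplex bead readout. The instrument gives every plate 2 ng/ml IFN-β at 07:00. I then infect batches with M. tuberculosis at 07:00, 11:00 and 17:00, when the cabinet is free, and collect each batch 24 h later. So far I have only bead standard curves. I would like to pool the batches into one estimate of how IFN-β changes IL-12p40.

Reprogram the dispenser so that each addition is timed relative to infection. Your batches have leads of 0, 4 and 10 h, which makes them different treatments. IFN-β given near infection lowers IL-12p40 and TNF-α, whereas an 8–12 h lead can raise them. Pooling could average opposite effects into almost nothing, whichever instrument reads the samples.

Have it dose separate wells 12, 8, 4, 2 and 0 h before a single infection. Handle any washes identically and collect everything 24 h after infection. For each lead, divide the treated concentration by that of infected wells given vehicle at the same time, and combine only ratios that share a lead.

Put TNF-α, IL-10 and IL-1β on the panel too. Expect IL-10 to rise even where p40 rises, and IL-1β suppression to fade at the longest lead without reversing. Check that your beads detect p40, since p70 will probably be barely measurable.

The enhancement has had little replication. Before reporting it, repeat the series independently and confirm that the 0 h wells show suppression in each run.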